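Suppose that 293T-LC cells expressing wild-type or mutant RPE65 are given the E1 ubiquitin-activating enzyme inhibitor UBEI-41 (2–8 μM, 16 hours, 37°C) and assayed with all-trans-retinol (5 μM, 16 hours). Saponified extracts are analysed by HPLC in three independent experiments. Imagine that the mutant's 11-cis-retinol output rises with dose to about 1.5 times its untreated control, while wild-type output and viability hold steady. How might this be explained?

E1 activates ubiquitin for transfer to target proteins, so inhibiting it slows the tagging that sends poorly folded proteins to the proteasome. Doses mild enough to spare the cells might have been too low to inhibit E1, which would matter if nothing had changed. Here, however, mutant output climbs with dose, which an ineffective treatment would not produce. Incomplete inhibition would only make the rescue smaller than it could be.

Steady viability and wild-type output argue against a change in cell number, retinol uptake or general isomerase activity. Wild-type RPE65 folds well and turns over slowly, so it has little to gain, whereas a rapidly discarded mutant can accumulate appreciably over 16 hours. For that to yield more 11-cis-retinol, some of the spared molecules must be able to catalyse the reaction.

The likeliest explanation is that the mutant retains some isomerase activity but is removed prematurely by ubiquitin-dependent quality control. Partial E1 inhibition lets more working enzyme survive, raising output by about 50% over the mutant's own baseline.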